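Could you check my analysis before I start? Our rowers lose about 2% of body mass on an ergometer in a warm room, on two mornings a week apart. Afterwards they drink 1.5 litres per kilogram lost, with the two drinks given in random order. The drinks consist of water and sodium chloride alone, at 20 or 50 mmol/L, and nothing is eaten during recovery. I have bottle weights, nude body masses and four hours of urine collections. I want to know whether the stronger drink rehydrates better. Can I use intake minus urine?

Yes, that suits your experiment. It becomes misleading when a drink carries a heavy carbohydrate load, as concentrated milk drinks do. After hard exercise, some of that sugar may go unabsorbed and carry water out in the stool, which the formula counts as retained. Your drinks contain only water and a little salt. Both are hypotonic and readily absorbed, so you have no reason to add stool collections or breath tests.

1. Confirm from the bottle weights that each rower drank about the same amount on both mornings.
2. Total the urine over the four hours, including a final void.
3. Calculate percentage retention as 100 × (intake − urine)/intake.
4. Subtract each rower's value at 20 mmol/L from their value at 50 mmol/L. Report the mean difference with its 95% confidence interval, and plot the pairs.
5. Check against nude body mass change, expecting a small shortfall from breathing and continued sweating.

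If retention is clearly higher with the saltier drink, you can report that it rehydrated better over those four hours.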